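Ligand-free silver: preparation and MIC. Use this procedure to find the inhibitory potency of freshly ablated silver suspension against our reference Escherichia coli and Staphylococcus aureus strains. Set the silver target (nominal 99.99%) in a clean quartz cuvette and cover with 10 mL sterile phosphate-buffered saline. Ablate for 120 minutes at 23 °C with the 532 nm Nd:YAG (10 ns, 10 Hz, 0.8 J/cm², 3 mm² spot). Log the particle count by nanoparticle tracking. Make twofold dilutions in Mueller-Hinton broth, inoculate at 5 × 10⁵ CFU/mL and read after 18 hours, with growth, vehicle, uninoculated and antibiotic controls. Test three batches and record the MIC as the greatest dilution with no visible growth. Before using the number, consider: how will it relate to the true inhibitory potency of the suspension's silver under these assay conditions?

The first question is whether anything besides silver could inhibit growth. A 99.99% target contains about 100 parts per million of other elements. At a rough endpoint of 10 µg/mL silver, these would contribute about 1 ng/mL, far below inhibitory levels for likely contaminants such as copper or lead. Even hundredfold preferential release would not matter. No surfactant is present, and the vehicle control covers dilution of the broth with saline.

Chloride and broth proteins will bind silver ions, and uncapped particles will tend to aggregate. This can raise the MIC considerably relative to low-salt media, but it is part of silver's potency under the stated conditions. It does mean that particle tracking is only a batch descriptor, since it misses dissolved silver and the smallest particles.

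The MIC should therefore fairly reflect the inhibitory potency of the suspension's silver in this assay, within the usual twofold resolution. It covers metallic particles, silver chloride and dissolved species together. Report it as a dilution for each strain and batch, measuring total silver if a value in µg/mL is wanted. If even the strongest well grows, report the MIC as above the tested range.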